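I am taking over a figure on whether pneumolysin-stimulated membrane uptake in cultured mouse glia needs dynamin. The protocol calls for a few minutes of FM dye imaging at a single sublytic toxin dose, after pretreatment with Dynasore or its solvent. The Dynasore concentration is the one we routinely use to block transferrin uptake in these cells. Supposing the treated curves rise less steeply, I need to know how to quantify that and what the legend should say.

The natural first move is to compare the curves at that one dose and take a reduction as evidence for dynamin. Is there any reason to do more here?

I would change the design if this were chlorpromazine with a higher dose of pneumolysin. In glia that mixture increases cytotoxicity and the drug fails to inhibit, although it works with less toxin, so a pathway can be dismissed by mistake. My drug, however, is Dynasore. In short glial assays it reduces pneumolysin-induced uptake without altering acute permeabilization. My recording lasts only minutes, the dose is sublytic, and the drug is already validated on transferrin. One dose is adequate, and the protocol can stand.

I'll begin by assigning sister cultures to solvent, Dynasore, toxin with solvent, and toxin with Dynasore. The solvent concentration and pretreatment time will be the same throughout.

Next I'll add the dye, take a starting image, add toxin or buffer, and record for the scheduled few minutes with identical microscope settings.

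After subtracting background, I'll divide each trace by its own starting fluorescence, so that brighter fields don't count for more than dim ones.

Then I'll divide the scaled toxin trace by the scaled solvent trace, and the scaled toxin-with-Dynasore trace by the scaled Dynasore trace. Using solvent as the reference for both would mix the drug's effect on everyday uptake into its effect on the toxin response. A ratio of one means that the toxin added nothing.

Finally, I'll repeat this with independent glial preparations and compare the two ratios at an endpoint chosen beforehand, treating each preparation as one replicate.

With a lower ratio under Dynasore, the legend will give the toxin dose and say that the induced uptake is Dynasore-sensitive, supporting a role for dynamin at that dose. I'll book the microscope and run it as written.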